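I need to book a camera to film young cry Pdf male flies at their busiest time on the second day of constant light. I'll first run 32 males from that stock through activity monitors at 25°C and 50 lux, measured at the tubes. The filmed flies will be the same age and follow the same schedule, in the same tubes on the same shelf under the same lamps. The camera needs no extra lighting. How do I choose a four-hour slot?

Use the peak from your monitor run. The activity peak of cry Pdf flies moves with light intensity, which matters when you carry a timing to other lighting or claim that PDF loss generally advances or delays activity. You will measure and film under identical light, so the 50-lux run answers your question directly.

Entrain the flies for five or six days in 12:12 light-dark, then leave the lights on. Counting from the final lights-on, fit a 24-hour cosine to each fly's activity between hours 24 and 48 and take the time of its maximum.

Plot those times on a 24-hour dial and find the center of the cluster with a circular mean. To do that, convert each time to an angle at 15 degrees per hour, calculate atan2(mean sine, mean cosine), and convert back to an hour between 0 and 24.

Book the camera from two hours before that time until two hours after it, on the filming group's second day of constant light.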